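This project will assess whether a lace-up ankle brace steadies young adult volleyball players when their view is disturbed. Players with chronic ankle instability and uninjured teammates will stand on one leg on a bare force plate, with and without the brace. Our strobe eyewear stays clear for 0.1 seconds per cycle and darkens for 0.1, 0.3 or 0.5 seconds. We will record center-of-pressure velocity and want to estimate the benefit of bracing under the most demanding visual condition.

The customary choice would be to test the brace at the top setting, but that setting need not be the most demanding. Longer dark periods remove more vision while also slowing the flicker, which may ease the task. We will therefore identify the demanding condition by measurement.

1. We will describe each setting by its occluded fraction, dark / (clear + dark), and its frequency, 1 / (clear + dark). Ours give 50% at 5 Hz, 75% at 2.5 Hz and 83% at 1.7 Hz. They will enter all models as unordered categories.

2. An unbraced pilot will cover all three, plus eyes-open and eyes-closed stance. We expect uninjured players' velocity to rise by roughly half at the fastest setting and then level off. Players with unstable ankles may be most disturbed at that fastest setting. This possibility has little evidence behind it, so the main experiment will retain both the fastest and slowest settings.

3. Setting order and brace order will be counterbalanced, so that learning cannot make one condition look easier.

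4. Total velocity will be the primary outcome. We will calculate 100 × (strobe − baseline) / baseline, using eyes-open stance in the matching brace condition. Raw velocities will also be compared, since bracing could shift the baseline.

5. Before any pooling, we will run two-sided tests of the group-by-setting and brace-by-setting interactions. The benefit of bracing will be reported for each group at each setting.

6. We will call a setting harder only if velocity within that group shows it to be. We will also examine trial position and count touchdowns, because repeats add both practice and fatigue.

Conclusions will cover quiet stance on a firm surface and will not extend to jumping or landing. Attributing a difference specifically to lost vision would require a follow-up with constant frequency or flicker-free dimming.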